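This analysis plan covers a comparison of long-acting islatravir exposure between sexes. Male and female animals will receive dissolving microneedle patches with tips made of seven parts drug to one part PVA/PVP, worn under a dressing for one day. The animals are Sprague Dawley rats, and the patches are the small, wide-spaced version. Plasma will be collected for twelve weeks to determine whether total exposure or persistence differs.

One-day removal cuts delivery short when large, dense patches of this composition are used on living minipigs, because the tips have yet to dissolve. The present animals are rats, in which the smaller design leaves its tips in the skin within a day and produces detectable drug for months. The ordinary analysis therefore applies.

1. Calculate each rat's applied dose per kilogram from its weight and the assayed content of unworn patches.
2. Log any patch lost early, and apply exclusion rules fixed before plasma results are seen.
3. Plot individual profiles, treating values below the quantification limit identically in both sexes.
4. Derive peak concentration, last quantifiable time and the trapezoidal area under the curve through week twelve.
5. Compare the logarithms of dose-normalized areas with Welch's t-test. Report the female-to-male geometric mean ratio and its 95% confidence interval.
6. Describe persistence as the proportion of each sex with quantifiable drug at each visit.

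Patches will come off at 24 hours as scheduled, and the exposure ratio will be the primary result.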